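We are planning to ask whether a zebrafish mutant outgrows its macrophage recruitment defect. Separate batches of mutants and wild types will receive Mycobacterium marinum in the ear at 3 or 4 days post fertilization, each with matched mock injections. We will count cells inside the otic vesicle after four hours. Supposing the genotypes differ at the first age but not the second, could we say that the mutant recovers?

Most readers would ask about cells attracted by the needle wound, but your matched mocks account for those.

I would look harder at using one anatomical boundary across two developmental stages. As an animal changes, the same outline can capture a different share of a response, so a change in what you capture can pass for a change in the response itself.

In the ear, recruited macrophages can be counted inside at 3 days, whereas at 4 days they enter less readily and collect around it. Your genotypes could converge because wild-type interior counts fall, with no recovery in the mutant at all.

For the older larvae, count a zone around the vesicle as well as its interior. Set the zone's reach in a wild-type pilot, stopping where infected and mock density profiles join, and fix it before examining mutants. Keep both counts, total them and subtract the appropriate mock mean. Recovery becomes a reasonable reading only if wild types show clear recruitment on that combined measure and the mutants match them.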